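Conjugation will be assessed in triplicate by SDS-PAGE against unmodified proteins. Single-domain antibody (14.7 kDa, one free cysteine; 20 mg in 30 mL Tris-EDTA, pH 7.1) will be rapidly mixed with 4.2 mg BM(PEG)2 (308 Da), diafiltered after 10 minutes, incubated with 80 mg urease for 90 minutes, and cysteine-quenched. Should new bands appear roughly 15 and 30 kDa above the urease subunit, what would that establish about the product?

Your 20 mg of antibody is about 1.36 µmol, and 4.2 mg of linker is about 13.6 µmol, a tenfold excess. The first place antibody could be lost is as a dimer, with both ends of one linker occupied. However, each thiol initially sees twenty equivalents of maleimide on free linker, against an average of roughly half an equivalent on already modified antibody during the reaction. With rapid mixing, that puts roughly 5% of the antibody into dimers, far too little to starve the conjugation. Those dimers also have no maleimide left, so they would run near 30 kDa on their own and could not account for a 30 kDa shift in urease.

Next, the activated antibody has to survive diafiltration while free linker leaves. Maleimide hydrolysis and reaction with Tris are slow at pH 7.1, so prompt processing should preserve most of it. Any linker left behind could cap urease thiols or join subunits, but joined subunits would run near 180 kDa or above, assuming jack bean urease with its roughly 90 kDa subunit. That would not mimic your bands.

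Your 80 mg of urease then supplies about 0.88 µmol of subunits, giving at most about 1.5 antibodies per subunit. Each subunit has several cysteines, so a mixture carrying zero, one, two and occasionally more antibodies is expected. Cysteine quenches the remaining maleimides, and the thioether links survive ordinary SDS-PAGE.

New bands near 105 and 120 kDa, absent from the unmodified proteins, would therefore be good evidence of covalent conjugation, representing urease subunits bearing one and two antibodies respectively. Because SDS dissociates the hexamer, these are counts per subunit, and the intact enzyme can carry several more. Densitometry that includes the unmodified band would give a rough average loading, while antigen binding and urease activity would need their own assays.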